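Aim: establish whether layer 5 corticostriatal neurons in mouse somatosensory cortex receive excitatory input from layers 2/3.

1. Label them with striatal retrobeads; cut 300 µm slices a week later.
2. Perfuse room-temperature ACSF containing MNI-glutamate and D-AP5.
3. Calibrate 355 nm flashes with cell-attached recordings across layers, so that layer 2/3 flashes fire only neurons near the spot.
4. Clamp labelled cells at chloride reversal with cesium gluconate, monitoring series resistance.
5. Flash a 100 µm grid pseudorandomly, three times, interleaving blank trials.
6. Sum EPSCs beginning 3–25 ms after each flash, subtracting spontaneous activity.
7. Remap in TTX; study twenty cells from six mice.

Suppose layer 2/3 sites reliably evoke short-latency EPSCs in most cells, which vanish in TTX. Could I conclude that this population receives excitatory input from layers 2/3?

The current I record starts with glutamate released in layer 2/3, so I first want to know what else that glutamate could reach. Layer 5 pyramidal cells send apical dendrites through the superficial layers, and uncaging onto the recorded cell could produce an inward current without any synapse. The 3 ms cutoff would not exclude this alone, because dendritic filtering can delay the apparent onset. However, direct responses persist in TTX, whereas these events vanish, so that explanation does not hold.

The glutamate could also fire other layer 5 neurons through their apical dendrites, and those could excite my cell. That route would be TTX sensitive and would be wrongly assigned to layer 2/3. But the cell-attached calibration spans layers and establishes that superficial flashes fire only nearby neurons. The same result argues against a relay through deeper cells, while D-AP5 further limits recurrent excitation. Passing axons are an unlikely source, since glutamate mainly excites somata and dendrites.

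Next I consider what reaches the electrode. Holding at chloride reversal minimises inhibitory currents, and although distal clamp is imperfect, inhibition is unlikely to mimic reliable inward EPSCs at that potential. Blank trials and subtraction account for spontaneous events. Retrobeads stay largely confined to the neurons that transported them, so with an injection within the striatum, the recorded cells should represent the intended population.

Some input will certainly be missed. Slicing cuts axons, D-AP5 hides NMDA currents, and slow spiking at room temperature may push events beyond 25 ms. These losses would weaken a negative result or an estimate of strength, but they cannot create a positive one.

I would go ahead as planned and, given that outcome, conclude that these corticostriatal neurons receive excitatory input from layers 2/3. I am quite confident, because the calibration and TTX remapping together leave little risk of a misplaced source, and the claim does not depend on every event being monosynaptic.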